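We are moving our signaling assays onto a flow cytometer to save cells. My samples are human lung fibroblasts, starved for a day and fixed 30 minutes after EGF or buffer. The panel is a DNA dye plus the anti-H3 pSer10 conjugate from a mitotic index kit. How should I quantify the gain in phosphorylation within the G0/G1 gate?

Your conjugate was chosen to find mitoses, which says nothing about whether it tolerates dimethylated lysine 9. Many pSer10 antibodies do not, yet those tails carry the detectable EGF response in starved fibroblasts, so you could miss it entirely. Make anti-H3K9me2S10ph your main stain, after confirming that it binds only its target among unmodified, K9me2, S10ph and dual-modified peptides. Keep the kit antibody in parallel tubes. For each, divide background-subtracted G0/G1 median fluorescence by the buffer average. Experience varies between labs, so compare both in a pilot.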